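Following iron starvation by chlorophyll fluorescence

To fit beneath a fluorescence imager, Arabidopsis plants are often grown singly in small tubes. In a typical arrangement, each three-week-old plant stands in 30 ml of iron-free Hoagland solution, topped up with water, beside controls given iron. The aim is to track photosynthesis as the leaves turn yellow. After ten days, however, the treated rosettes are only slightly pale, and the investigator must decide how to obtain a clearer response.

Grow each plant in 400 ml of solution with full-strength manganese and zinc, and move it to a tube only for imaging. A plant alone in 30 ml has about the same supply as one of thirteen sharing 400 ml.

Small volumes seem helpful because trace iron should run out sooner. However, part of the yellowing appears to be caused by other metals. Starved roots induce IRT1, which imports manganese and zinc as well as iron, and the manganese importer NRAMP1. When little of either metal is available, less accumulates and leaves remain greener. Proceed as follows.

1. Work out each metal's supply as concentration × volume ÷ number of plants.
2. Provide 400 ml per plant, or 100 ml if space is tight and clear symptoms will suffice. Add vessels to replicate.
3. Remove only iron from the recipe. Maintain sulphate, since sulphur starvation can dampen the uptake response and chlorosis, although this varies among species.
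4. Use equal volumes for all genotypes and treatments. Keep renewal uniform, as its effect is untested, and do not skip changes just to deplete iron, because manganese and zinc may also run down.
5. Verify yellowing with discs from young leaves formed during treatment, including iron-fed controls. Extract in pure acetone in darkness and read absorbance (A) at 661.6 and 644.8 nm. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8. Multiply by extract volume and divide by disc area.
6. If symptoms remain mild, recheck volume per plant and measure leaf manganese, zinc and iron before suspecting contamination.

Support for this approach is limited to one accession under short days, and other metals or other effects of crowding may contribute. Pilot several volumes and choose by measured chlorophyll. Volumes beyond 400 ml are untested, and the advice should not be assumed to cover soil or grasses.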